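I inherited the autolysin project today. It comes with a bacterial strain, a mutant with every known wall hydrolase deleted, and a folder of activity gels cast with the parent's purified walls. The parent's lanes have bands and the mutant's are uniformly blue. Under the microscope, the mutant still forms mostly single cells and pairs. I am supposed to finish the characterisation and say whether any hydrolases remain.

The daughters still separate, which suggests that something is cutting their walls. These gels only register material that is lost, and a dense network could probably take some cuts without losing any.

So my main job is getting a less cross-linked derivative to embed. I'll stay in this background, since another strain's walls might resist the enzyme. I'll look at class A penicillin-binding protein deletions and check for more monomers relative to oligomers.

I'll autoclave washed exponential-phase cells and cast them at 0.2% weight/volume. Should I acid-strip them? I'll strip only half, because that could erase a band as well as strengthen one. Parental cells get identical treatment. The idea rests on one enzyme in one species, so I need that control.

Then I'll run supernatants and extracts, renature for three days and stain with methylene blue. Any new band needs mass spectrometry, a knockout, complementation and digestion of native and stripped walls by purified protein. If nothing appears, I can only write "not detected", since refolding or a missing partner could be the obstacle.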